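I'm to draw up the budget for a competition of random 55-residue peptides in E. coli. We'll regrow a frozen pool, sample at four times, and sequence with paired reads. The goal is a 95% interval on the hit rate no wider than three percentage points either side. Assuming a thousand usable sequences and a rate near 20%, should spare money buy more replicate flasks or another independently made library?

On paper, a thousand gives about 2.5 points either side. But that sum takes the number of different labels to be the number of separate origins. In anything that has multiplied with occasional errors, labels can outnumber origins, and remeasuring the same collection adds no new ones.

My labels are peptide sequences, and my origins are the inserts first cloned. Mutants a residue or two from their parent can pass the read threshold and go into every flask, and one such family can be a fifth of the list. It would pull the rate up if it won and down if it lost. I could spend everything on flasks and believe I'd met a target that I'd missed.

I need the family count before committing the money. I'll sequence the starting pool, apply our read threshold, compute pairwise distances, and cluster by single linkage at a cutoff where membership is stable. At a 20% rate, the target takes about 700 families. If I have clearly fewer, I'll buy the second library, and otherwise the flasks. In the final analysis, each family will contribute its most precisely measured member, and both rate and interval will come from those representatives.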